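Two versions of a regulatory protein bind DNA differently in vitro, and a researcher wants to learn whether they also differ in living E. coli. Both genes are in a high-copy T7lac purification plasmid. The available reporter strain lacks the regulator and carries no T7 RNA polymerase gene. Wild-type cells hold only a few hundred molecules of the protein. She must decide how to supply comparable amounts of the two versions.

Reporter output depends on both a regulator's activity and its abundance, and a scarce regulator needs very little transcription to reach working levels. At steady state, abundance is roughly plasmid copies × transcription rate per copy × proteins per transcript ÷ the rate constant for dilution and decay.

Insisting on subcloning assumes that the second term is zero or fixed without T7 polymerase. However, weak transcription multiplied over many copies can exceed native supply, and it can rise with IPTG. Host polymerase passing through the LacI-controlled operator might explain this, although that is untested and the evidence is narrow.

Because the terms are unknown, she should measure their product. She transforms the existing plasmids, grows cells at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and immunoblots at a fixed density, normalizing to total protein. Choosing doses that equalize abundance leaves activity as the difference, provided empty-vector controls exclude IPTG effects. New constructs are needed if expression is absent or flat, or if she requires native levels or less.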